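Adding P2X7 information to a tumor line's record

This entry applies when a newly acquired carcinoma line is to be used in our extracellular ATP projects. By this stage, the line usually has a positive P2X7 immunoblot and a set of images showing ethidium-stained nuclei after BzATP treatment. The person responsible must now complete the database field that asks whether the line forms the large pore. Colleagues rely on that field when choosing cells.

1. Plate the line beside a validated pore-forming control, with separate wells for ethidium and TO-PRO-3. The larger dye is essential, because a line can equal the control in ethidium staining while keeping TO-PRO-3 out.
2. Assign vehicle, agonist, and agonist plus selective antagonist to each dye, so that uptake can be attributed to P2X7.
3. Verify a calcium response that needs extracellular calcium and falls with the antagonist. This shows that the receptor was activated.
4. Acquire frames a few seconds apart for 20 minutes or more, at 37°C and stable pH. Endpoints conceal late entry.
5. Log the percentage positive and the onset time, using each dye's vehicle mean plus three standard deviations as the cutoff. Omit shedding cells, which can stain without a pore.
6. Enter "supported" only for antagonist-sensitive uptake of both dyes. If the control admits both and the line only ethidium, extend or strengthen stimulation to check for slow entry. If nothing changes, enter "ethidium-permeable, large pore not detected" with the conditions.
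7. Troubleshoot any run in which the control excludes TO-PRO-3, because its negatives cannot be interpreted.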